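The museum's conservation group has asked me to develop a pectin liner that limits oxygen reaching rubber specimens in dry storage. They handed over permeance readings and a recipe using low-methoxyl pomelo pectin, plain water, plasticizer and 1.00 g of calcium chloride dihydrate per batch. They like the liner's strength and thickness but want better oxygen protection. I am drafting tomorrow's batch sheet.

The ingredient I question is the chloride. It acidifies pectin to around its pKa of 3.5, leaving only half the binding groups ionized. Calcium acetate or propionate should instead give pH 4.4–4.8 and a less permeable liner, probably through fuller crosslinking. I'll write down 1.27 g of anhydrous calcium propionate, keeping the moles of calcium unchanged. Since the evidence across laboratories is uneven, I'll also make the original, measure replicates of both at the storeroom's humidity, and switch only if oxygen permeance times thickness falls.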